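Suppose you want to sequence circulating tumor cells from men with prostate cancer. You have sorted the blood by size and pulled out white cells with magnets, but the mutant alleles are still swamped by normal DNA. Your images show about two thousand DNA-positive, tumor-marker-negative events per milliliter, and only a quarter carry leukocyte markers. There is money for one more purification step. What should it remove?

The usual answer is to call the unstained events erythroblasts and buy glycophorin A beads, but that assumes every nucleus sits inside a cell. After this enrichment, around half the background can be bare nuclei, well ahead of erythroblasts. They carry genomes into your library, yet offer no surface antigen for those beads to grab.

So count before you buy. Take an aliquot and add fluorescent concanavalin A to your DNA and tumor stains, together with CD45/CD16, glycophorin A and CD41. This lectin labels the nuclear envelope. It can label intact cells too, so choose your cutoff by comparing them with nuclei you have isolated.

Now, among tumor-marker-negative events, lectin alone means a bare nucleus, and brightfield should show no cytoplasm. CD45/CD16 alone means a leukocyte, glycophorin A alone an erythroblast, and a continuous CD41 rim alone, with suitable morphology, a megakaryocyte. Divide each count by the total background. Together they can explain over nine tenths.

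Evidence for these proportions is thin, and some patients are rich in erythroblasts, so check several. Your measured erythroblast share is the most those beads could remove.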